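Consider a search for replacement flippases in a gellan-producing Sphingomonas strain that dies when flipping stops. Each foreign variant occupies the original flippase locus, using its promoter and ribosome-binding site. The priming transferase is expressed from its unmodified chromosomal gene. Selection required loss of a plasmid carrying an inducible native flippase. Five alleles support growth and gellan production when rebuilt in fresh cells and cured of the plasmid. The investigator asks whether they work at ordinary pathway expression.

Dismissing these five as products of a lenient selection would be a mistake. That danger arises when an inducible promoter drives the priming enzyme. Marginal flippases may then survive, even though the host makes nearly normal amounts of polymer with its native flippase. Here, pathway entry and gene dosage were native during selection, and the inducible gene left with the plasmid. Accept all five as supporting growth at ordinary expression. Compare their gellan per cell mass with wild type to describe how well they work, without constructing another test strain.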